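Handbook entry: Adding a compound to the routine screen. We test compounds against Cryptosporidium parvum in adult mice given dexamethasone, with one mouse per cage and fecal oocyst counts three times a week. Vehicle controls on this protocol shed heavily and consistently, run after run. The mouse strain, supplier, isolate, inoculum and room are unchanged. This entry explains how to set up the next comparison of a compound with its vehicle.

A hasty redesign would regroup these mice and sacrifice independent replicates needlessly. Living alone can weaken infection until a drug has little to reduce, but our controls shed reliably that way.

1. Keep one mouse per cage, because our records support it.
2. Calculate sample size from those controls, because their conditions match. No cage adjustment is needed.
3. Randomize individuals within each shipment, because gut microbiota vary between lots.
4. Confirm that controls shed as usual, then compare log(mean count + 1) per mouse. Keep nonshedders, because dropping them biases efficacy.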